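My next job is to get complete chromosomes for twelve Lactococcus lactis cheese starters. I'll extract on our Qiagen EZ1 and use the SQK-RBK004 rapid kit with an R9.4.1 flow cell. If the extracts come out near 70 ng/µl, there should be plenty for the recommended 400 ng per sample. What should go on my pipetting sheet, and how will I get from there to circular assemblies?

The arithmetic says 5.7 µl of extract, but that is too much. Beyond 2 µl, EZ1 eluate inhibits the rapid library reaction. The basis for this is practical lab experience, with no documented comparison, but I'll follow it: the transposase meets everything in that liquid, whichever organism supplied the DNA.

Can I afford to use less? At 70 ng/µl, 2 µl gives me 140 ng. In Salmonella, about 125 ng of diluted, unpurified DNA can close a chromosome from long reads alone. For Lactococcus that is only a starting value, particularly if these starters are rich in repeats, but it is a sensible place to begin.

I'll read every tube by Qubit. Any that would supply well under 125 ng in 2 µl gets a 1× AMPure cleanup into 20 µl of water and a fresh reading, after which I can use up to 400 ng in 7.5 µl.

For the rest, my sheet will say 2 µl of eluate plus 5.5 µl of water. I'll run the twelve barcodes for 48 hours, assemble with Flye, and give any open chromosome to Canu.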